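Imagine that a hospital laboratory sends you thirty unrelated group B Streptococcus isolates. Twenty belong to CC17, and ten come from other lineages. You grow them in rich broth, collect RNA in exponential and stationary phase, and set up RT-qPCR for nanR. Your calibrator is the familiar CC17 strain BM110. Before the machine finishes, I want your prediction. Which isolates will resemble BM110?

Most of you picked the CC17 isolates, since the lineage is so clonal. Yet most of those should be higher, in both phases, and the likelier matches are in the other lineages.

Around ninety percent of CC17 isolates carry a restriction-modification system called SagCOH1II. It cuts incoming DNA, and it methylates a site just upstream of nanR, turning transcription up. BM110 doesn't have it. That is why it transforms about a thousand times better, and also why its nanR level looks like a deletion mutant's. The very thing that makes it convenient makes it an outlier.

So how should you work? First, and above all, check the reference. Compare its restriction-modification genes with those of its lineage, and insist on intact coding sequences.

Second, screen your isolates by PCR or from assemblies. Confirm with an enzyme that cannot cut the methylated site. Carrier DNA stays whole, while noncarrier DNA breaks up.

Third, find the motif upstream of nanR. Methylation-aware sequencing can tell you that it really is modified.

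Fourth, multiply isolate number by prevalence. Twenty times 0.9 gives about eighteen CC17 isolates above BM110. Noncarriers, whatever their lineage, should be low.

Fifth, find out how much higher before choosing dilutions. Run a cDNA series from one carrier and one noncarrier. With perfect efficiency, Cq falls by the base-two logarithm of the fold increase.

Sixth, put both controls on each plate and compare normalized expression by carriage. Your replicates are the isolates, however many wells you fill. The evidence from naturally negative CC17 strains is slim, so check that yours land beside BM110, and look for another cause if they don't.

Finally, don't extend this to every gene. In rich broth, almost all the others are indifferent to this system.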